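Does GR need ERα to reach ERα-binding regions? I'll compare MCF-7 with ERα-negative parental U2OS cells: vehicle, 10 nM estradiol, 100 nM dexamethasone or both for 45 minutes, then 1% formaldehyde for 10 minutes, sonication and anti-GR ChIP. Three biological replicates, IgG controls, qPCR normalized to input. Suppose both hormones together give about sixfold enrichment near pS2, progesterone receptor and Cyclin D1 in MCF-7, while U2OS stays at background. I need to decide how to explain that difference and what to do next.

Attributing the difference to ERα requires that both lines supply functional GR and offer it comparable chromatin. Input normalization corrects for DNA amount and copy number, and IgG defines background, but neither corrects for those two properties.

The first concern is GR itself. Parental U2OS cells have very little endogenous GR and respond weakly to dexamethasone, which is why GR work in this line commonly uses derivatives expressing the receptor. Sixfold enrichment leaves limited room above background, so a severalfold shortage of GR could erase it. A shortage of that size is likely here, and U2OS would probably read as background even if ERα were irrelevant.

The second concern is lineage. These regions are active enhancers in luminal breast cells, supported by factors such as FOXA1 and GATA3. In osteosarcoma cells, several may be closed regardless of ERα. This could also remove the whole signal, and supplying GR would not correct it.

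The U2OS result therefore cannot establish a requirement for ERα, because low GR, compounded by different chromatin, is sufficient to explain it. Greater MCF-7 enrichment with both hormones than with dexamethasone alone would be better evidence of ERα involvement. The next step is to deplete ERα acutely in MCF-7, by siRNA or a degrader, and repeat the four treatments, confirming that GR protein and binding at a conventional site such as FKBP5 are preserved. Selective loss at the three regions, ideally rescued by ERα, would support dependence. Any further U2OS comparison should use GR-expressing cells with and without ERα.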